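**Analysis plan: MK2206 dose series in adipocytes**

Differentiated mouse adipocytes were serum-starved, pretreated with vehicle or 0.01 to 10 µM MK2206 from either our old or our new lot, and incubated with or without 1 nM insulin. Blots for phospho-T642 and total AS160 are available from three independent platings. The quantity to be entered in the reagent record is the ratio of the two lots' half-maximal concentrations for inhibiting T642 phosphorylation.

**Readout.** We will use standard densitometry. This band misleads when it stands in for Glut4 translocation, which MK2206 can abolish with considerable phosphorylation remaining. That use would call for a surface Glut4 titration and rescue with Akt2-W80A. Here the reported quantity concerns phosphorylation itself, so the blot is the direct measurement.

**Calculation.** Using exposures in the linear range, we will subtract background and divide phospho-T642 by total AS160. At each dose, the insulin-induced increase will be expressed as a fraction of the increase with vehicle. We will fit a logistic curve against log concentration for each lot and plating, letting the lower plateau vary because the signal may not reach zero.

**Reporting.** We will calculate the new-to-old IC50 ratio within each plating and report the geometric mean with its 95% confidence interval. Curves with poorly defined plateaus will be flagged.

**Scope.** The result describes biochemical potency only. Reports conflict on how closely this site tracks transporter movement, so anyone needing a dose for trafficking work should check surface Glut4 directly.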